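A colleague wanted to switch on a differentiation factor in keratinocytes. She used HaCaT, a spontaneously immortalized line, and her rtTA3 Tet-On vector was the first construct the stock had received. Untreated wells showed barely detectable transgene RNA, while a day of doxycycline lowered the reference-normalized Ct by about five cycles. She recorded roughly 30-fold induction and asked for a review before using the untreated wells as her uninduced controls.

Her reading is sound. Untreated wells fail as uninduced controls when the host already makes the Tet-Off activator tTA, as HGrC1 does from its immortalization, because tTA drives the vector without doxycycline. These keratinocytes became immortal spontaneously and had received no earlier construct, so they have no source of tTA. The scarce baseline transcript agrees with that history. The usual calculation, 2^(untreated ΔCt − treated ΔCt), gives 32-fold for five cycles, which is ordinary Tet-On behavior. She should go ahead with her controls as planned.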